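Dear colleague,

When does a test measure more than you asked it to? Listeners judging whether a tone rises or falls answer partly by how high it sounds overall. Randomizing the base pitch doesn't break the habit, so steep falls that reach into high pitches get called rising, and the listener's threshold is distorted.

Enzymologists have a similar difficulty when asking whether an enzyme prefers heavily methylated pectin, a plant polysaccharide. Commercial pectins also vary in length, and shorter ones are often cut faster. That link is only a correlation, but a fragmented product could fake a preference for methylation. In both cases, an incidental property leaks into the result. Now to your project.

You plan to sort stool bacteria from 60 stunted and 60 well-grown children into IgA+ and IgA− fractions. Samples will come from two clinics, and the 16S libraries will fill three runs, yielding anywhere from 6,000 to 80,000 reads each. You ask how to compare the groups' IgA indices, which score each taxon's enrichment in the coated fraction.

Each index rests on two libraries, and one may be read ten times as deeply as its partner. That imbalance is your overall pitch, or your chain length. Should it differ between groups, you might credit stunting with a sequencing effect, or lose a true difference. Denoising may strip rare variants from the shallower library, which subsampling couldn't undo, but neither mechanism nor direction is settled.

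What you need to know is that rarefying both fractions equally can leave the index dependent on their original depths. Before rarefying, save log2(IgA+ reads / IgA− reads) for every child and plot it by group. Test it by PERMANOVA on the index profiles, then fit each taxon on group, this ratio, run, clinic, age and sex. Unlike the length of a purchased pectin, imbalance could follow from the very biology you're studying, so compare it with the sorter's IgA+ percentage and report both adjusted and unadjusted results.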